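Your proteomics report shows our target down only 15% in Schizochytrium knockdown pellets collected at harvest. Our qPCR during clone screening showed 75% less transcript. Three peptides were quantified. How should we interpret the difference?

I'd treat this as no convincing protein knockdown at harvest. With three peptides, a 15% decrease can easily be measurement variation. Both results could still be right, because they came from different cultures at different times.

If this is a hairpin and you screened young cultures, the likeliest explanation is that silencing was weaker at harvest. In Schizochytrium it can fade even with a steady promoter, possibly because there's no RNA-dependent RNA polymerase (RdRP) to amplify it. As a rough guess, 75% on day one becomes 55 to 60% by day four, so fading may explain only part of your gap. Next is protein persistence, since a stable protein is barely diluted once division stops, and feedback can also maintain its level. Measurement may contribute too. An unstable reference gene can exaggerate qPCR knockdown, while shared peptides or co-isolation in TMT experiments can shrink protein differences.

The quickest test is qPCR on the same harvest pellets and their controls, using two validated reference genes and primers outside any hairpin sequence. If transcript has recovered, retest your current line and an early frozen stock at 24 hours to rule out loss during passaging. If both still silence well, try the same construct with and without fission yeast RdRP through to harvest. If harvest transcript is still down 75%, the three peptides need checking for uniqueness and agreement across replicates, followed by targeted PRM or a western blot.

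For the next run, collect paired RNA and protein samples from three cultures per strain during growth, early lipid accumulation and harvest, and measure the target's activity or product if possible. If protein stays near control levels throughout, move to a promoter replacement, or a knockout if the gene is dispensable.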